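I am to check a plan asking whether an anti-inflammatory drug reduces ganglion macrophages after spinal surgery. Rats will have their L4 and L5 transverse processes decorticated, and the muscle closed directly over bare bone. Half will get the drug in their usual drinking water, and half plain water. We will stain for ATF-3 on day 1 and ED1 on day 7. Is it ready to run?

Everything rests on one vehicle group, and a vehicle with effects of its own shifts the baseline unseen. In flies, the supposedly inactive control for a neuron-silencing protein can itself weaken behaviour, making the total deficit look smaller.

For that to happen here, delivery would have to add something. A buffer-soaked collagen sponge would: it can attract macrophages to ganglia and nerves, probably from a distance. ATF-3 would not expose this, since surgery alone can raise it as high with fewer macrophages.

These wounds, though, are closed with nothing in them, and the vehicle is water the rats drink anyway. My controls already are surgery alone. I'll approve the two groups as written, and read the difference in counts as the drug's effect.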